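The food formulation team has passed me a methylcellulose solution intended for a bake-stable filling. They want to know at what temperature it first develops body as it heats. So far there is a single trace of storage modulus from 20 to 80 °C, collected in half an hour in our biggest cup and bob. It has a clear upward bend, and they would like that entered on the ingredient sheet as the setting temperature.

That works out to 2 °C/min, fast enough to misplace the bend. It could even appear too cool, perhaps through a sluggish sensor. Evidence across labs is inconsistent and may not carry over to methylcellulose, so I must test it here. I'll heat separate, cold-rested portions at four speeds from 2 down to 0.2 °C/min, see which way the bend travels, and accept it only where further slowing changes nothing.

The bend may also reflect association before gelling or clouding. I'll reserve "setting" for the temperature where isothermal sweeps give frequency-independent tan δ.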